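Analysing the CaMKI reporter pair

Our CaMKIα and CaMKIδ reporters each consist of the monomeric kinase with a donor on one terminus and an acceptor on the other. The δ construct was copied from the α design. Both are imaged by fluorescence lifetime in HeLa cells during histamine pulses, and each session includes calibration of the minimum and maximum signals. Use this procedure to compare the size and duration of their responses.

1. Consider whether activity requires assembly. Copied tagging designs can mislead with multimers such as CaMKII, where disrupted assembly would prevent neighbouring subunits from sustaining each other's activity. These CaMKI reporters function as monomers, so proceed directly to analysis without sizing them.
2. Subtract baseline and divide by each reporter's calibrated range, because equal activation can give unequal signals.
3. Fit each cell's recovery, since the time constant measures duration independently of scale.
4. Compare amplitudes and time constants across independent sessions, because cells in one dish share conditions.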